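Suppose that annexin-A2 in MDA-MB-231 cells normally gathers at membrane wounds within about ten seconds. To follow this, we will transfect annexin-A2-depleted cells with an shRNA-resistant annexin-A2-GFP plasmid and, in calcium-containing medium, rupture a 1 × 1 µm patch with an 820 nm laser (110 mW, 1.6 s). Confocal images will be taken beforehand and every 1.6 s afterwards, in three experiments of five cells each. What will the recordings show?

Let's follow one annexin-A2-GFP molecule. Before the pulse, it is mostly diffusing in cytosol at roughly 100 nM free calcium. When the membrane opens, millimolar calcium outside floods the neighbourhood, and the annexin core binds calcium and anionic lipids around the wound. Diffusion over a few micrometres takes roughly a second, so fresh molecules arrive quickly.

Could GFP be choosing the destination? It would have to supply its own wound affinity or disable the annexin's. GFP has no appreciable calcium-dependent lipid binding, and annexin cores generally tolerate the tag. Its bulk may slow diffusion slightly, but hardly enough to alter a ten-second response. With native protein depleted, there is also little competition for sites.

The laser will bleach some nearby GFP, but we are illuminating a tiny part of the cell's pool, so unbleached molecules should replace it within a few frames.

We should therefore see mostly diffuse fluorescence beforehand, perhaps a brief dark spot at injury, and then a bright patch or rim at the wound. It should emerge in the first few frames and be clear by about ten seconds, roughly frame six, with some variation in intensity and timing among the fifteen cells.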